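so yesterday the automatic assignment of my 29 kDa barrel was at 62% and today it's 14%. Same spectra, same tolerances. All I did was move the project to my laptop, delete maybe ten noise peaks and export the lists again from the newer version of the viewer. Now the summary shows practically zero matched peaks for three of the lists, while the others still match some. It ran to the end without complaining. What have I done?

My best bet is that the new viewer exported those three lists with the dimension columns in a different order, so the assignment program is now reading, say, nitrogen shifts as carbon. The files are still valid, so it runs happily and matches nothing. Ten deleted noise peaks wouldn't do this, and the other lists will match less simply because the assignment has lost its connections.

Open yesterday's and today's versions of one failing list in a text editor and find the same strong peak in both. Amide protons should be around 6 to 11 ppm, nitrogen 100 to 135, CA 45 to 65 and CO 170 to 180. Check that order against the header and the experiment definition (the SPECTRUM line, if this is FLYA). If the columns are swapped, export again in the right order or change the declared order, but not both. With two nitrogen or two proton axes, ranges won't reveal a swap, so rely on that known peak.

If the order is right but one column differs by a constant, a referencing correction stored in the old project was probably lost in the move. Reapply it and export again. If only some peaks have moved, by one spectral width, it's the unfolding that was lost.

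If the shifts are identical, look for a format change, such as an extra column, renamed axis labels or decimal commas from the laptop's regional settings. Compare the number of peaks the log says it read with the number in the file, then restore the old format.

If nothing stands out, run yesterday's untouched lists on the laptop. Getting about 62% confirms the export is at fault, and you can just delete the ten peaks from those files and carry on. Getting 14% points to the laptop's program version, library or file paths. Copy yesterday's folder somewhere safe first, so a rerun can't overwrite your good result.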